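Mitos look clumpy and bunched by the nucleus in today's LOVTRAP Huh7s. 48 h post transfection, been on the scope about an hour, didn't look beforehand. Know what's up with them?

My best bet is too much mitochondrial anchor, with the clumping there before you started imaging. These are the three possibilities I'd consider.

1. The anchor is overexpressed or aggregating. Lots of tagged outer membrane protein can stick mitochondria together around the nucleus, and 48 h is plenty of time. Plain TOM20-LOV2 also tends to aggregate, which may contribute. The brightest cells should look worst. Use a half to a quarter as much of both plasmids, keep the anchor in excess, make up the difference with empty vector and image at 24 h.

2. The hour on the scope has stressed them. Blue light, cooling or pH drift usually makes mitochondria fragment or swell, and cell retraction can bunch them. Keep the dish at 37 °C with CO2 or 20 to 25 mM HEPES, and use the weakest blue pulses that give full release.

3. It's partly normal Huh7 morphology. Their mitochondria are often densest near the nucleus, especially in crowded cells, but you should still see tubules reaching outwards. Aim for 50 to 70% confluence.

You can check now by moving to a field you haven't illuminated, then looking at a sister dish straight from the incubator if you have one. Clumps in bright cells in both dishes mean expression. Clumps only in imaged fields mean light damage, while trouble throughout the scope dish alone points to stage conditions. To compare untransfected neighbours, add 50 to 100 nM MitoTracker Deep Red for 20 minutes.

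If it's expression, you can still use today's dimmer cells with tubular networks. Skip the clumped ones, since they're unlikely to recover during the session and may recapture cargo poorly even when release looks normal. Next time, take a red channel snapshot before any blue light so you have a baseline.

Should clumping persist with less DNA, check that the fluorescent tags are truly monomeric (A206K for EGFP or Venus), then move to a weaker promoter or a stable line sorted for modest expression. If you need reversal and the plain anchor recaptures poorly, try inserting moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. It's only a partial fix, so check that cargo returns to mitochondria in each cell.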